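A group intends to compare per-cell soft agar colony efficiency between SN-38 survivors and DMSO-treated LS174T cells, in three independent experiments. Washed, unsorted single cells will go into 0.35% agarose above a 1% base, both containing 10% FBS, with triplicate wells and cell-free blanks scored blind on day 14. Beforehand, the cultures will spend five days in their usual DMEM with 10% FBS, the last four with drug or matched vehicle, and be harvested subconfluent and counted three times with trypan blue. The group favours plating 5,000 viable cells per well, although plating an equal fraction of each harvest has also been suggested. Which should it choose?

Four days of SN-38 will probably leave far fewer cells than four days of DMSO, so the two plating schemes would put quite different numbers into the agar. Suppose you plated equal fractions and the treated wells gave a tenth as many colonies. That could mean survivors are poor at growing without anchorage, but you would see exactly the same thing if they were perfectly competent and a tenth as numerous. You could divide by the number seeded, but the arms would still have grown at different densities, which can itself affect colony formation. Equal fractions suit a question about how much colony-forming capacity remains in the whole culture.

Now suppose you plate 5,000 viable cells and the survivors still do worse. Dead cells inflating the denominator are largely dealt with by trypan blue, and three counts keep counting error modest. Some dye-excluding cells will be arrested or senescent, but they are real members of the surviving population, and their failure to form colonies belongs in its per-cell efficiency. Washing removes the free drug that might otherwise suppress growth in the agar. Neither arm faces a change in serum, since it stays at 10% throughout.

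If the survivors instead match or beat the controls, I would wonder whether the controls had been handicapped by overgrowth, or whether clumps had been scored as colonies. Harvesting subconfluent answers the first worry, and plating single cells answers the second. The cell-free blanks show whether specks in the agarose could pass for colonies, while blind scoring keeps expectations out of borderline calls. Because the cells are unsorted, there is also no sorting stress or gate that might favour one arm. Three independent experiments will show whether any difference holds beyond a single harvest.

None of these alternatives gives a reason to alter the design, and a fixed viable input provides just the denominator your question calls for. Plate 5,000 viable cells per well as planned, and express the result as colonies per viable cell seeded.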